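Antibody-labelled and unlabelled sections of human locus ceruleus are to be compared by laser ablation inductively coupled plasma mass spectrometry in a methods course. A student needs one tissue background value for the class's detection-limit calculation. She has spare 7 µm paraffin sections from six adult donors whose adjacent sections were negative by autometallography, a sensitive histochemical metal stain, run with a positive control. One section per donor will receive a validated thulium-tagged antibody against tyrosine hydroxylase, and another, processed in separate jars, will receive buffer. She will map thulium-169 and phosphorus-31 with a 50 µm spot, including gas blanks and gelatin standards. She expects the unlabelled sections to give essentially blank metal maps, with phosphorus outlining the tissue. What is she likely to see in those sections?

The main reason to question a blank map is the tissue itself. Adult locus ceruleus contains neuromelanin, which accumulates metals, and autometallography detects only certain metal deposits. A negative stain therefore does not establish that these sections are free of metals. However, the only metal being mapped is thulium, one of the rarest lanthanides, with no biological role or common route of exposure. Iron, copper or mercury in the pigment would not register at mass 169.

Other species could imitate thulium, notably europium-153 oxide and minor polyatomic ions of barium or of gadolinium retained from contrast imaging. Europium is itself at ultratrace levels in brain, and only around a percent or less would form oxide in a tuned plasma. The other routes require a rare isotope or a much less efficient reaction. A 50 µm spot through a 7 µm section samples only about 14 nanograms of original tissue, so these small fractions of trace constituents should be negligible.

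Processing could introduce thulium, and neuromelanin might bind any that escaped from the antibody's chelator. That would require contact with the conjugate or its washes, which the separate jars prevent. Paraffin and solvents are not plausible thulium sources. Solvents do extract phospholipids, but nucleic acids and phosphoproteins remain to provide a phosphorus image. If the buffer contains phosphate, residue could reduce the contrast of that outline without adding signal at mass 169.

The slide also deserves thought, because glass can contribute trace lanthanides if it is ablated. Tissue ablates at much lower fluence than glass, however, and any small contribution at shared settings would belong in the background of the labelled sections too. The gas blanks will show instrumental background and any persistent carryover from the gelatin standards. Buffer-treated sections cannot measure nonspecific antibody binding, but that is a separate quantity from the tissue background she needs.

She is likely to see phosphorus outlining the tissue and sparse thulium counts at or near the gas blank, with no convincing pattern over the pigmented neurons. The plan is sound, and she should proceed, using the unlabelled sections' mean as the background and their scatter, calibrated against the gelatin standards, for the detection limit.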